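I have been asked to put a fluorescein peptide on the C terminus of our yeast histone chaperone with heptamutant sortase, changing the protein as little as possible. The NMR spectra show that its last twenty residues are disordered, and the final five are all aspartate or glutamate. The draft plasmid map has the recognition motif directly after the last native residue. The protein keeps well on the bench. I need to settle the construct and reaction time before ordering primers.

I should insert one glycine before the motif. Acidic runs in that position can leave ligation slow and incomplete, so the tail's flexibility is not enough reason to fuse directly. With one glycine, I will allow about four hours at room temperature for most of the protein to react. A ten-residue glycine-serine spacer could finish in roughly half an hour, but staying near native matters more here. Those timings rest on limited evidence and a large triglycine excess, so I will follow a pilot with my actual dye peptide by intact mass.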